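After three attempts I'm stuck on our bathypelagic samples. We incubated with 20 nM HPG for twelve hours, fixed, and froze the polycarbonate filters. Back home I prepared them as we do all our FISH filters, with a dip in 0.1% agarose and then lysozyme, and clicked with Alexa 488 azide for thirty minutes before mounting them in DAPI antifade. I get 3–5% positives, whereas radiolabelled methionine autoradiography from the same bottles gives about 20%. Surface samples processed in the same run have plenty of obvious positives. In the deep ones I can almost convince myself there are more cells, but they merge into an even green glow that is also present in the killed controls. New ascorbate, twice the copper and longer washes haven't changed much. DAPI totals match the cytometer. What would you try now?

I'd click without the agarose and switch to picolyl azide. An even glow in the killed controls points to background, and embedding before clicking raises it, probably because agarose holds dye. Bright surface cells stand out above that, but slow-growing deep cells won't. You can skip the lysozyme too, since click reagents are small enough to enter most fixed cells. Just check that DAPI counts hold up without the embedding. If you need CARD-FISH, embed and permeabilise after clicking, and pilot the combination for cell and signal loss.

Standard azide can miss many faint cells, and extra copper or dye won't make up for it. Picolyl azide chelates copper and reacts much more efficiently. Use the Alexa 488 version at 5 to 10 µM for 30 minutes in the dark, then wash three times in ultrapure water. Go back to your original copper concentration, with THPTA at fivefold excess.

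The membrane itself also fluoresces in the green and can retain dye. To separate the sources of glow, click deep live and killed wedges with and without agarose, alongside blank filter pieces treated the same way and one blank given no dye. Use pieces that haven't been embedded, and identical exposures. Glow that follows the agarose settles it, while glow on the undyed blank implicates the membrane or mountant. If it appears on bare, clicked membrane, lower the dye concentration and add a 50% ethanol wash. A far-red picolyl azide such as Alexa 647 avoids much of the green background, provided your camera and filters suit it.

For cells this faint, I'd also image on glass. Lay the clicked wedge face down on a slide thinly coated with 3% gelatine, let it dry and peel it away, checking recovery with DAPI. This loses far fewer cells than freeze transfer and works on embedded filters too. Use one fixed, long exposure, starting near two seconds. Find cells in DAPI, then measure each against its local background and threshold on the killed controls.

The last resort for these filters is biotin azide with streptavidin-HRP and tyramide amplification, which needs the lysozyme back and a no-azide control.

You should get much closer to 20%, but may still fall short, especially below 2000 m, because autoradiography is very sensitive and cells use methionine far more readily than HPG. If a gap remains, compare 20 nM with 200 nM and 1 µM on the next cruise.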